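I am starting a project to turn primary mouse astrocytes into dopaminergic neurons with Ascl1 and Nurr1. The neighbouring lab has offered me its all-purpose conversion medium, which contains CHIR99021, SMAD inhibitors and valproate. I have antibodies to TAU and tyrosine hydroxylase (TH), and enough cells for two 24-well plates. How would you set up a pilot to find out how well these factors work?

A quick run in one medium could blame your factors for a shortage of TH that the medium caused. Human stem-cell-derived glial progenitors given Ascl1, Lmx1a, Nurr1 and REST knockdown yield about ten times the TH fraction or more in cocktail-free B27/Neurobasal as in NDiff227 with the cocktail, despite similar neuron numbers. Adult fibroblasts on their own protocol, however, need part of the cocktail, including CHIR99021 for TH. For mouse astrocytes, treat the medium as a risk to test.

1. Split one transduced batch four ways: the borrowed medium, and Neurobasal with vitamin A-free B27 containing the full cocktail, the cocktail without CHIR99021, or no cocktail.
2. Keep growth factors, cAMP supplementation and any inducer the same throughout, with replicate wells for each arm.
3. At day 14, count TH-positive cells and TAU-positive neurons per well.
4. Examine both the TH fraction and the absolute count, so that losing neurons cannot pass for an improvement.

Judge your factors in whichever medium produces the most TH-positive neurons per well.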